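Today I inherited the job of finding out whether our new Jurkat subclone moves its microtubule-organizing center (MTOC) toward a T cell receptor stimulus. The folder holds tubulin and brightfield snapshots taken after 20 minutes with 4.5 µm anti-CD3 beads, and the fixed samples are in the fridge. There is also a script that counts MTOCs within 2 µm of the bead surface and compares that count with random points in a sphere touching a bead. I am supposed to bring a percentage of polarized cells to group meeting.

Jurkat cells can efficiently engulf anti-CD3 beads, and a bead inside a cell can be close to the MTOC simply for lack of room. The script assumes that every bead stays outside. Ignoring the nucleus, a random point in a 10–12 µm cell passes its test roughly 3–5% of the time with an external bead, but 20–40% with one just inside the membrane. Those are only geometric estimates, but they tell me that beating this baseline would not establish polarization.

I need a stimulus the cells cannot swallow, so I will use flat glass.

First, I will treat chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C. Meanwhile, the cells get 1 µg/ml mouse anti-CD3 on ice for 20 minutes. They then go into the chambers for 15 minutes at 37°C, followed by warm 4% paraformaldehyde. I will stain with phalloidin and an anti-tubulin raised in rabbit, so that my secondary ignores the anti-CD3.

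Next, I will image random fields in roughly 0.2 µm z-steps and score all their cells, reaching 70 or more per condition. A positive cell must have its MTOC both central and against the glass in xz and yz. Cells on a non-activating adhesive coating will supply my baseline and any cutoff. Since flattening alone lowers the MTOC, I will also record its height as a fraction of cell height.

I have no measured uptake rate to rely on, and cells that engulf may still truly polarize. I will therefore stain cortical actin in the stored samples, take stacks, and count enclosed or deeply wrapped beads. If they are rare, I can score the surface contacts. If they are common, removing them could leave an atypical subset, so I will rely on the chambers. Until then, my slide will say "MTOC–bead proximity" and give engulfment as a possible explanation.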